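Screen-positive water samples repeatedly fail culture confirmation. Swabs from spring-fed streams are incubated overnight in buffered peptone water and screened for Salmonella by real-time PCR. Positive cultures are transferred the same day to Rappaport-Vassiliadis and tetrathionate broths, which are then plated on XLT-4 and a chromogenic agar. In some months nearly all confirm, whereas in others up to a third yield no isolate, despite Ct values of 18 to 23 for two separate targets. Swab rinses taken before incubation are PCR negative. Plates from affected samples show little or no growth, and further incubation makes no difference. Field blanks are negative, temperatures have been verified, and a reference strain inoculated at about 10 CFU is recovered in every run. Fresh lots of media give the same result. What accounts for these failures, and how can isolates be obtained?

Most likely both broths are suppressing Salmonella that is still culturable from the peptone. Negative rinses followed by Ct values of 18 to 23 show multiplication there, and nearly bare plates suggest inhibition. The cause is uncertain, but could be cells stressed by their time in water or an unusually sensitive strain. A robust reference strain would reveal neither.

1. Streak each PCR-positive peptone directly onto XLT-4 and XLD on transfer day. Incubate at 37°C and read at 24 and 48 hours. Keep the broths too, since competitors can overgrow direct plates.
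2. If that fails, spread peptone dilutions, roughly 10⁻⁴ to 10⁻⁷, on tryptic soy and MacConkey agars at 35 to 37°C. Screen colony pools by PCR, then individual colonies, regardless of lactose reaction or blackening.
3. If background overwhelms these, try modified semisolid RV at 37°C, or gentler enrichment in selenite cystine or tetrathionate without brilliant green at 35°C. Immunomagnetic separation is a useful fallback, although capture varies by serogroup.
4. Locate the loss by testing both broths by PCR before and after incubation, diluting extracts tenfold, and streaking them on nonselective agar. No fall in Ct implicates the broths, while a clear fall implicates the plates.
5. Identify any isolate fully, since a related organism cross-reacting in the PCR is the main alternative, though less likely with two targets. Then test it in each broth at 37°C and 42°C, and on each agar, to see what your routine method needs, although sensitivity caused by stress may disappear on subculture.

Count a confirmed isolate from any route as a positive. Freeze an aliquot of every positive peptone culture in 15 to 20% glycerol at −80°C so that failures can be revisited.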